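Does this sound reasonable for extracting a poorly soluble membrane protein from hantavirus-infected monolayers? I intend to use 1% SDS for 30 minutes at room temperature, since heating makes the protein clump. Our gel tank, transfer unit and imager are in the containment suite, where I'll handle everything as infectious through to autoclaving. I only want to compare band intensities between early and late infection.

Unheated SDS is a standard extraction, and its weakness is that hantavirus-infected cells can remain infectious in it. That matters when someone relies on lysis to take samples out of containment, in which case they should start with 0.5% NP-40 substitute and validate on infected cells.

Your samples stay in the suite and are handled as infectious until they are destroyed, so nothing depends on the detergent killing the virus. You can choose it purely for how well it extracts your protein. Your plan is sound, so go ahead with SDS.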